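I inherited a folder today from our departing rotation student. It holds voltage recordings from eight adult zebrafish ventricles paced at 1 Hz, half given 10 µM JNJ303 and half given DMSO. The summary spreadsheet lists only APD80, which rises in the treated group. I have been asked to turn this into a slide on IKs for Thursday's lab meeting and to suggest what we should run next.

My first question is whether this drug even hits the fish channel. It hardly does, since half-block of zebrafish Kv7.1/KCNE1 takes over 100 µM. The rise is probably off-target, and this spreadsheet cannot support even "consistent with IKs."

I need APD25 from the raw files, averaged over ten or so beats. Then I can follow APD80 − APD25 in each ventricle against DMSO at matching times. Losing IKs should widen that gap and reduce APD25/APD80. With JNJ303, I expect both durations to shift together. If so, I will say the pattern suggests another target, remembering that four treated hearts could conceal a slight widening.

Next I will propose 30 minutes of 10 µM E4031, a settled baseline, and then JNJ303 on top. With IKr gone, real IKs block should matter more, which JNJ303 does not seem to do. Chromanol 293B at 100 µM can be my positive control.

Unless waveform, reserve and channel potency line up, my slide will report prolongation that cannot be attributed to IKs.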